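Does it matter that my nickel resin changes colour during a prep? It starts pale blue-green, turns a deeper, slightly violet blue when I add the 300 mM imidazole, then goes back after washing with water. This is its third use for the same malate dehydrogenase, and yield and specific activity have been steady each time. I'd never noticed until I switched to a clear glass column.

No, that colour change is normal, and your resin is fine. The colour of nickel depends on what is bound to it. In water, the sites left free by the resin's chelator are occupied by water molecules, giving the pale blue-green. At 300 mM, imidazole replaces that water and shifts the colour to a deeper violet blue, and washing it out reverses the change. You are watching the same binding that displaces your His-tagged protein, and it will have been happening in your old column too.

Your steady yield and specific activity are the best evidence that the resin is healthy, and three uses for the same protein is modest. Keep going as you are. After each prep, wash with about five column volumes of elution buffer and then five to ten of water, and store it in 20% ethanol at 4 °C.

The changes worth acting on are those that persist after washing. White resin has lost its nickel, usually to EDTA or another chelator, while brown resin usually means that DTT or a similar reducing agent has reacted with the metal. You would only need to strip and recharge it if you saw one of those, or if more of your enzyme began appearing in the flow-through.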